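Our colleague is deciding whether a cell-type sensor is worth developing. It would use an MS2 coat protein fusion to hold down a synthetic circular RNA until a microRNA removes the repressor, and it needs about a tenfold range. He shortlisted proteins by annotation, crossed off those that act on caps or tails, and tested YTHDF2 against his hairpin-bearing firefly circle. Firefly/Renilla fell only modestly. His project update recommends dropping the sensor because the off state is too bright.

The crossed-off list contains his best candidates. Tethered CNOT7 and DCP1A can each remove over 90% of a synthetic circle's output, whereas modest repression is unsurprising for YTHDF2. Annotation predicts this poorly: CNOT7 represses without catalytic activity, and the actual decapping enzyme, DCP2, is no substitute for DCP1A.

He should deliver both fusions as capped, tailed mRNAs and divide firefly/Renilla at 48 hours by the value with a neutral fusion. Evidence across designs is limited, but a hairpin-dependent result near 0.1 or below would keep the sensor viable.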